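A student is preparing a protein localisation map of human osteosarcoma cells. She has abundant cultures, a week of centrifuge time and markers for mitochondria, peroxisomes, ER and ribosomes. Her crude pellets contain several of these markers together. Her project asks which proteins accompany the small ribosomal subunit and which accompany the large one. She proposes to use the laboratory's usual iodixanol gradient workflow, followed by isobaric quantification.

**1. When can choosing a gradient by default be a mistake?**

It can be a mistake when the aim is to tell peroxisomes from mitochondria. They may run close together in 8–18% iodixanol, whereas gentle lysis and many graded pelleting steps can distinguish them despite mixed pellets. The probable reason is size, since sedimentation scales with diameter squared.

**2. Does that concern change her choice?**

No, because her question concerns ribosomal subunits. The gradient workflow can distinguish these and offers higher overall resolution. It takes about four times the cells and three times the fractionation time, which she can afford. She should proceed.

**3. How should she carry out the analysis?**

She should quantify each replicate in one multiplex, normalise profiles to sum to one and examine later principal components as well as the first two. She then divides the mean Euclidean distance between the subunits' marker sets by the mean within each. Both ratios should clearly exceed one before she classifies proteins. Gradient performance is inconsistent between laboratories, so she should verify this on a trial run.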